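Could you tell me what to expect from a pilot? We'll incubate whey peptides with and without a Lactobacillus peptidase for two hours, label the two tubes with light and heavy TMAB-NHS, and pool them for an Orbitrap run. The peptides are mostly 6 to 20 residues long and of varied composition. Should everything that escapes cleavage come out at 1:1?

You'll be counting molecules after a chemical treatment, and any unintended reaction shrinks the original population. For example, polysulfide-linked protein pairs can appear as single subunits on a gel, probably because the detection label breaks their bridge. Your two labels could likewise alter peptides, each to its own extent, so that an uncut peptide looks like a substrate or a product.

TMAB-NHS impurities can iodinate tyrosine and histidine and cyanylate cysteine, so I suspect peptides with those residues will stray from 1:1. Test your batches on two identical untreated whey aliquots. Search for iodination (+125.897 or +251.793 Da) and cyanylation (+24.995 Da). Unless the channels match and side products are negligible, quantify no peptide containing those residues, even its unmodified form.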